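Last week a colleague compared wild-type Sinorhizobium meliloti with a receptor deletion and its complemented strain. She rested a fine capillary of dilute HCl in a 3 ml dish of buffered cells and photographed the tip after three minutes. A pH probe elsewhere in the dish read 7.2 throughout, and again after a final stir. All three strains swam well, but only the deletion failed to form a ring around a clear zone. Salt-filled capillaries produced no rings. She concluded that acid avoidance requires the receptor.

Her reading is sound. A missing ring becomes ambiguous when the added acid lowers pH throughout the vessel, since the mutant could then be failing to cope with the new background while still able to follow gradients. Her dish stayed at 7.2 even after stirring, so the acid acted locally and that explanation does not apply. The motility check, salt control and complementation address the usual alternatives. She should replicate with independent cultures as normal and report that the receptor is required for avoidance in these conditions, without claiming that it binds protons itself.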